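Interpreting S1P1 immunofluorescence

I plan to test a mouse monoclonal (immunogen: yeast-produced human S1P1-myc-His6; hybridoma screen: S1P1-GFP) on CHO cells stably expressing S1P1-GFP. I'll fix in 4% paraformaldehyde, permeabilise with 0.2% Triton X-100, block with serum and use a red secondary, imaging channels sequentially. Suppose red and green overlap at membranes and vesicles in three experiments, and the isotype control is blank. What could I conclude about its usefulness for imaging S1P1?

An antibody against GFP would give the same overlap, so the tag deserves a thought. However, your mouse was immunised with S1P1-myc-His6 and never saw GFP, while the screening construct lacks myc and His6. The receptor is what they share, making GFP binding or a tag-dependent epitope unlikely.

The staining steps could also create red signal, but your design covers the plausible routes. Paraformaldehyde autofluorescence, secondary binding to the cells or serum block, and GFP leaking into the red channel would all appear in the isotype control, which is blank. Sequential imaging further limits bleed-through. Fixation can mask epitopes and Triton can extract membrane proteins, but staining at both membranes and vesicles shows that enough receptor and epitope survive.

You could reasonably conclude that the antibody detects human S1P1 and is useful for imaging its surface and vesicular distribution in fixed, permeabilised cells at this expression level. Extending that to endogenous receptor would call for a naturally expressing cell with a knockout or knockdown comparison, and live-cell staining would need its own test because permeabilisation exposes intracellular epitopes.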